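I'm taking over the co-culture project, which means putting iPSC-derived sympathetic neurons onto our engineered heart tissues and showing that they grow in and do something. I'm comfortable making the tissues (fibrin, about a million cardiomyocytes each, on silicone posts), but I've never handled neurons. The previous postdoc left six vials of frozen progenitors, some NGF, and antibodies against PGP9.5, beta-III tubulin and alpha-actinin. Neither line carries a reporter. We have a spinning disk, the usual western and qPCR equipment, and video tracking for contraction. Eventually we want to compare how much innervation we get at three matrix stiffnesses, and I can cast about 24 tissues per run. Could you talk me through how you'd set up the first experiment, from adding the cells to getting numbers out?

Start at one stiffness, with twelve co-cultures and twelve neuron-free tissues.

1. Thaw one vial onto laminin with overnight ROCK inhibitor, and mature following the line's protocol. Buy a TH antibody to confirm identity.

2. Seed 50,000 to 100,000 neurons as small aggregates onto each compacted tissue, so internal fibers demonstrate ingrowth. Give both groups 50 ng/mL NGF.

3. At two and four weeks, film six per group before and after 10 µM nicotine, pretreating half with 1 µM propranolol. Acceleration only in unblocked co-cultures supports functional coupling.

4. Fix, cut 50 µm sections, and stain beta-III tubulin, TH and alpha-actinin.

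5. Measure neurite length per volume and penetration depth on the spinning disk, averaging per tissue. Skip westerns, since immature cardiomyocyte cultures can express both your neuronal markers.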